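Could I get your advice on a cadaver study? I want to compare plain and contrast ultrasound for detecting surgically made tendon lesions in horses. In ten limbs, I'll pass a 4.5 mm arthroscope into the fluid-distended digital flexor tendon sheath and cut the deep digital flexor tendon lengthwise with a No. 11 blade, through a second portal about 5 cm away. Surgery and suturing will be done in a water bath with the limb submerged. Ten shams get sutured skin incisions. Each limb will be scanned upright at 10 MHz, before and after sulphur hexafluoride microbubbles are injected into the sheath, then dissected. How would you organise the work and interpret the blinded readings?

The first thing I think about with an opened sheath is air. Gas trapped in a cut reflects strongly, so it could act as contrast on the plain scan and hide the benefit of microbubbles. But it needs a way in, and your portals stay underwater until sutured. With the scope and tubing primed, little should enter, so the baseline should be a fair plain scan.

I would randomise limbs to lesion or sham, match the skin incisions and the volume of fluid in the sheath, and keep the delay before scanning similar. Always scan plain first, because contrast will linger. Then inject a fixed dose, flex each limb the same number of times and rescan at the same levels, using low acoustic power to preserve the bubbles. Code and shuffle the recordings so that readers cannot pair them. They will recognise contrast, but won't know which limbs were cut.

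Define a positive beforehand as a cleft or bright line extending into the tendon, and have readers mark its position. Dissect last, counting a detection only where the mark matches the cut.

Calculate sensitivity from the ten cut limbs and specificity from the ten shams, with exact confidence intervals, and compare methods by an exact McNemar test, remembering that only large differences will reach significance. More correctly located cuts after injection, without more false positives in shams, would mean that contrast improves detection in this model.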